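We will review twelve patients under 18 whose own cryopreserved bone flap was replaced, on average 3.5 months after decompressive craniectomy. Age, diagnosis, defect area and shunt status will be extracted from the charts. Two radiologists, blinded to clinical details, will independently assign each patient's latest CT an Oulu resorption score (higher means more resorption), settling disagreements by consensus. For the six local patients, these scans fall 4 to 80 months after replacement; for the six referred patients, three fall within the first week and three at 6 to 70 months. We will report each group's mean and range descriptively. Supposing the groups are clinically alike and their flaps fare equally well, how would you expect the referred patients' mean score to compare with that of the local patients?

Let's draw two clocks side by side. Resorption needs vessels and osteoclasts to invade the flap and remove enough mineral to show on CT, which takes roughly months and can continue for years. Three referred scans were taken within seven days of replacement. The preceding 3.5 months don't count, because nothing resorbs bone in a freezer. Those three scans are effectively baselines, whatever later happened to the flaps.

Could they score appreciably anyway? Saw gaps, burr holes and bone removed at surgery can mimic resorption and might earn an occasional point. They are unlikely to mimic widespread thinning and perforation, so we should expect scores at or near zero.

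Now we can size the effect. Suppose, purely for illustration, that flaps with months to years of follow-up average 3. The six local patients then average 3, while the referred group has three patients averaging 3 and three near 0, giving 1.5. Even if each early scan scored 1, we would only reach 2. Because half the group is affected, the shift is large, and it disappears only if hardly anyone resorbs. Blinding and consensus cannot recover a change that has not yet happened.

Could the later scans compensate? Their windows, 4 to 80 and 6 to 70 months, are similar, and the three later referred patients would need about twice the local mean to close the gap. That could happen by chance with so few patients, but we have no reason to expect it.

So we should expect the referred mean to be lower, roughly half the local mean, with a range starting at or near zero, even though the flaps fare equally well. We should list each score against time since replacement, and either obtain later CTs for the three early patients or report them separately as having no assessable follow-up.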